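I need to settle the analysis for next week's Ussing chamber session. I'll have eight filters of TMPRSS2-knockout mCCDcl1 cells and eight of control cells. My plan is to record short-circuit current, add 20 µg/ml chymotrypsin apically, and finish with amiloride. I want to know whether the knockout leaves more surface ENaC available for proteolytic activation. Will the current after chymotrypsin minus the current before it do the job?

I should think about when that subtraction would mislead me. The troublesome case is whole-cell recording from microdissected mouse distal tubules exposed to trypsin. There, a clear response usually peaks within a few minutes and then falls, and current in the late connecting tubule and initial collecting duct climbs even without enzyme. Those recordings need a fixed early reading and subtraction of time-matched mock values.

My filters carry mCCDcl1 monolayers, and I'm measuring short-circuit current with 20 µg/ml chymotrypsin. For that combination, the simple difference works for telling TMPRSS2 knockouts from controls, which is exactly the comparison I want.

For each filter, I'll note the baseline just before addition, read the stimulated current, and calculate the response as I(after) − I(before). The closing dose of amiloride will show how much of the current is carried by ENaC. I'll then compare the responses between the two lines, taking a larger rise in the knockout as evidence of more incompletely cleaved surface channels. I'm going ahead with the ordinary before-and-after difference.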